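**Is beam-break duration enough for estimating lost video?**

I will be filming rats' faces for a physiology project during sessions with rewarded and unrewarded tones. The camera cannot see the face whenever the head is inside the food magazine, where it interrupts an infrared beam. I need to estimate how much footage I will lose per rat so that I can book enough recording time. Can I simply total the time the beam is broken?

**Best answer**

Yes. Sum the beam-break durations within the periods you want to film, then divide by the total length of those periods. That gives the fraction lost. The recording time you need is the usable time you want divided by one minus that fraction.

Do this for each rat, and separately for the two tones if you need footage of both. Use sessions from the training stage you intend to film, since magazine occupancy changes with training.

You may have seen advice to analyze entries and latency alongside time. It applies when magazine behavior is used as evidence of learning. Some rats distinguish food cues by entering more often or sooner, with little change in total time, and scoring time alone can misclassify them.

Your question is how many seconds the face is hidden, which is exactly what the beam measures. A second of blocked video costs the same whatever the rat knows about the tones. Total the durations and book your sessions to cover the rat with the largest loss.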